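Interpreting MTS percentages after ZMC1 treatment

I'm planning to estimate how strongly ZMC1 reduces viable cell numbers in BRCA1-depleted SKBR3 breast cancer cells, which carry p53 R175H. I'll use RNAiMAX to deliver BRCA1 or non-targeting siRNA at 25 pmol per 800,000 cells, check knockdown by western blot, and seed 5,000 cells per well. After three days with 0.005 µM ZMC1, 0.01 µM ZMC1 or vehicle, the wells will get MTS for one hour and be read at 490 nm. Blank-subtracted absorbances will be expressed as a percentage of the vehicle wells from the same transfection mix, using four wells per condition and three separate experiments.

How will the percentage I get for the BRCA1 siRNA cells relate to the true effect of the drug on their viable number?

MTS measures the total reducing activity in a well, so I need that activity to be proportional to viable cell number in both treated and vehicle wells.

My first thought is that BRCA1 knockdown could slow growth and look like drug sensitivity. However, the denominator is vehicle-treated cells from the same transfection mix, so the knockdown's own effect divides out. If knockdown lowered the vehicle signal from 1.0 to 0.6 and the drug halved that to 0.3, I would correctly get 50%. Slower growth could alter how much a drug achieves in three days, but that would be a real effect on cell number.

I also wonder about saturation. SKBR3 cells grow fairly slowly, so 5,000 should become roughly 10,000 to 20,000, which is normally within the linear range for a one-hour incubation.

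Finally, ZMC1 binds metals and can disturb redox balance, so it might change the signal per cell. At 5 to 10 nM it is far too dilute to contribute appreciable colour directly. Stressed or enlarged survivors could shift the reading somewhat, but I see no particular reason for a change large enough to create or hide a substantial cell loss.

I therefore expect the percentage to track the true relative viable number reasonably well. A reading of 40% means about 40% as many viable cells as in BRCA1-depleted vehicle wells, or a 60% reduction due to ZMC1. That reduction combines killing and slowed proliferation, and it needs no further correction for the knockdown.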